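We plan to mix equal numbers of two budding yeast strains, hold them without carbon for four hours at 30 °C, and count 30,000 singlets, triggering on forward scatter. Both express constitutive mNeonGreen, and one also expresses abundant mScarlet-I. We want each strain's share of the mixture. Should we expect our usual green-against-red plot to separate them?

You will be classifying cells by fluorescence after a treatment that changes the chemistry around the fluorophores. That can alter brightness with no change in protein, and it misleads whenever the conclusion rests on the affected signal.

Without glucose, some yeast cells acidify strongly. mNeonGreen dims, probably for that reason, while mScarlet-I stays bright. Anyone reading green over red as promoter activity could therefore find two populations where expression is uniform.

Your strains, however, differ in whether they have any red protein at all. A cell that loses green stays on its own side of the red boundary, and the scatter trigger still counts it. Expect each cloud to stretch or split along the green axis while the strains remain distinct along the red one. Draw your usual red-positive and red-negative gates, and report the fraction in each.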